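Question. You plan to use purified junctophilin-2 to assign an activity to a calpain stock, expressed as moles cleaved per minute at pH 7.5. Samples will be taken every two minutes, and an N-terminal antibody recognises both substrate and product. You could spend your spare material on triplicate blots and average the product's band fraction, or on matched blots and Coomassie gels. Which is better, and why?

Model answer. A band fraction treats signals from two different molecules as interchangeable. If one gives more signal per molecule, the fraction is biased, and replication merely makes the wrong value more precise.

An N-terminal antibody can favour short junctophilin-2 fragments over large forms, by an unknown mechanism. If this one does, early conversion will be exaggerated and the stock rated too active.

Matched gels are therefore better, because forms carrying the same complete epitope can be detected very unequally, and staining tests this independently. Confirm band identities by mass spectrometry, and use dilutions within both linear ranges. For each form, estimate molar amount as Coomassie intensity over sequence-calculated mass, then divide its blot intensity by that amount. Unless the resulting factors agree within error, divide each band by its own factor before calculating the rate.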